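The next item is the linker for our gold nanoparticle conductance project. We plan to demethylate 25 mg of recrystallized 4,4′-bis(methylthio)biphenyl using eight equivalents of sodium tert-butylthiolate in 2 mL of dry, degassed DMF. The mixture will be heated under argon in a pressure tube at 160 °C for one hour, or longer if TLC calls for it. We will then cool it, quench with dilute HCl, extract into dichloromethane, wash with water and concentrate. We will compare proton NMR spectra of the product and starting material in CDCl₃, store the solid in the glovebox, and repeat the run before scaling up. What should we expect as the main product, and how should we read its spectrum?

We have about 0.10 mmol of substrate and 0.81 mmol of thiolate. Each methyl should leave as tert-butyl methyl sulfide, giving a dithiolate that acid converts to biphenyl-4,4′-dithiol, about 22 mg at most. The second demethylation will be slower because the intermediate is already anionic, but excess reagent at 160 °C, with time extended as needed, should finish it.

Oxidation is unlikely in the sealed tube under argon. Once we open it, however, our dithiolate sits beside roughly six equivalents of unused tert-butylthiolate. Air reaching that basic mixture could produce tert-butyl mixed disulfides or join the linker into disulfide oligomers. The former would follow our product into dichloromethane and survive concentration. The latter could remain at the interface or sit undissolved in the NMR tube, leaving a clean spectrum that represents little of our material. Both lack methylthio signals, and glovebox storage would reverse neither.

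Losing the six-proton singlet near 2.5 ppm therefore shows only demethylation. The dithiol should also give an SH singlet near 3.5 ppm, integrating to two protons against eight aromatic protons in two apparent doublets around 7.3 to 7.5 ppm. Residual methyl with an unsymmetrical aromatic pattern suggests the half-reacted compound. A singlet near 1.3 ppm that survives drying, together with low SH, suggests mixed disulfide, since tert-butylthiol and its methyl sulfide should evaporate. Low SH alone is less conclusive because exchange can broaden it, while insoluble solid would make us suspect oligomers.

We will run the reaction expecting, with reasonable confidence, the dithiol as the main product. Our change is to quench the cooled mixture under argon with degassed HCl, about 2 mL at 1 M, so that it is acidic before it meets air.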